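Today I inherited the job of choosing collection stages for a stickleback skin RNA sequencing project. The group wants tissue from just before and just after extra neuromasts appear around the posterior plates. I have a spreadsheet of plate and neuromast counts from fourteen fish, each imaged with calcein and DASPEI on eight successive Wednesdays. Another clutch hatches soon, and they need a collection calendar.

Most people would average the week when extra neuromasts first appear and collect on either side. But those fish were restained with DASPEI, which reportedly makes labelling unreliable. If new neuromasts were missed, my "before" tissue could already contain them.

I will keep the plate histories, since weekly calcein is fine, and redo the neuromast timing in the new clutch. Eight fish will get calcein alone to track progress. Each week, four fresh siblings will get 0.2% calcein for 10 minutes and, next day, 0.025% DASPEI for 15 minutes, before rinsing, imaging and retirement.

After sorting them by plate count, I will tabulate posterior plates against neuromast position and find where off-midline neuromasts begin. Collections from a later clutch will bracket that plate count, with a margin because the transition is inferred across fish.

Support for the staining problem is thin and varies between labs. Before trusting the old neuromast counts, I should check them against my once-stained fish at matching stages across all eight weeks.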